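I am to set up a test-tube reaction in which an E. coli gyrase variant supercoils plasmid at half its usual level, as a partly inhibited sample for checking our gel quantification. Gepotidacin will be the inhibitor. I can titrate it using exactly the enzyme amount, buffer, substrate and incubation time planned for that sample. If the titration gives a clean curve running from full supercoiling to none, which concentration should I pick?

An IC50 measures inhibition of catalysis and does not report how much DNA is cleaved. That would matter if I were classifying this variant, since resistant gyrase can keep a normal gepotidacin IC50 while its cleavage plateau collapses. But I only want half as much supercoiling in a tube, and I am claiming nothing about cleavage or cells. The IC50 answers that directly.

I'll express supercoiling relative to the drug-free reaction, fit the curve and read off the concentration giving 50%. Then I'll make the sample at that concentration under the same conditions.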